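A scattering of G-to-U changes can appear in viral RNA sequenced from the blood fed to laboratory mosquitoes. They probably reflect oxidation, yet they survive quality filters and are tallied as mutations. Spread over a whole genome, this slight damage makes the sample seem much more varied than it is.

Likewise, attempts to disrupt a malaria gene occasionally fail for technical reasons. Label every failure an essential gene, and in a mostly dispensable family the false labels can outnumber the true. In each case, uncommon errors on abundant normal material swell a small category.

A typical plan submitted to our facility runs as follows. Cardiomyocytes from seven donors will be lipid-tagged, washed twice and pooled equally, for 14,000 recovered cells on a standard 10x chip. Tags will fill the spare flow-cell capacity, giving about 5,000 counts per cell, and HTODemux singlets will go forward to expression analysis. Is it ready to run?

The abundant material here is single cells, and the small category is doublets, which a cell joins if just one of six foreign tags is misjudged. Those cells would be lost from your analysis. Filling spare capacity can make this worse, because HTODemux and GMM-Demux can lose accuracy past an optimal depth. Evidence is limited, and no universal optimum is known.

We would amend the plan first. Choose demux_tags or deMULTIplex2, and request much more than 100 counts per cell only if tags are noisy. Expect about 9.6% called doublets, which is six-sevenths of the 11.2% predicted by loading, and use donor genotypes to examine any excess. Then check for too few doublets and too many unassigned cells. Other substitutes need this especially: default hashedDrops can leave good cells unassigned, while lowering its threshold or using hashSolo can let doublets through.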